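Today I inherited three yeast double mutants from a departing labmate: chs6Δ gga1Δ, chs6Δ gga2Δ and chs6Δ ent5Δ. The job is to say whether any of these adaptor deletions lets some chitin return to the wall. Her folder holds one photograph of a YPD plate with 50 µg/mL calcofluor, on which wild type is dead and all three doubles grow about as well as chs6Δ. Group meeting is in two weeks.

I can't call these negative yet, because a strain with intermediate chitin can grow normally on that plate. My first impulse is 100 µg/mL, but on YPD that can inhibit a trafficking mutant whose chitin never rose. I'll change the medium and hold the dose.

I need synthetic complete agar, where cells reportedly make more chitin. To each 900 mL, sterilized and cooled, I'll add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, so the dye stays dissolved, and then calcofluor to 50 µg/mL. A second batch gets no dye.

Support for these conditions comes from just one background, so controls go first. I want the lowest dose at which the weak suppressor chs6Δ apl6Δ falls behind chs6Δ while chs6Δ apl1Δ, which gains no chitin, is spared. Then I'll spot tenfold dilutions of the doubles, grow them at 30°C and photograph days two and three.

Repeatable inhibition that needs the dye makes a candidate, whatever YPD showed. I'll report restoration only after a chitin assay puts it above chs6Δ.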